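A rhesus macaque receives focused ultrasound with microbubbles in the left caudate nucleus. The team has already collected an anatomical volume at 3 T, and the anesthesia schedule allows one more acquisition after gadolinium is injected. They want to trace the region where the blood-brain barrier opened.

**What should they acquire?**

They should trace enhancement on T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.

**Why not MPRAGE or FLASH?**

MPRAGE's strong tissue contrast camouflages faint leakage. FLASH flattens that background but leaves bright vessels that imitate leaks. SPACE also darkens flowing blood, while leaked gadolinium stays bright.

**Is the benefit guaranteed?**

No, evidence is limited and labs report mixed results. They should first pilot it alongside gradient echo, confirming dark vessels and no similar foci in the right caudate.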